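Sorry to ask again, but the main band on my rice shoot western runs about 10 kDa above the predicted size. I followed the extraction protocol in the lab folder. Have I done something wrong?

Probably not. Proteins often run 10 kDa away from their predicted size, and extraction mistakes more often give smears or smaller fragments. These are the explanations I would consider, likeliest first:

- The protein may simply migrate slowly, which is common for acidic, proline-rich or disordered proteins. Check the size reported in papers or on the antibody datasheet.
- The size estimate may be off. Prestained ladders run differently in different gel systems, so use the chart for yours, and check that the prediction includes any tag and uses the right isoform.
- The protein may be modified. If it is secreted or has a signal peptide, glycosylation is plausible. Try Endo H or PNGase F, though both miss many complex plant glycans.
- The antibody may be recognizing something else. If the band is near 50 to 55 kDa and matches the strongest Ponceau band, suspect Rubisco.

For the next blot, use fresh reducing agent and run your extract beside the best control you can get. A band that disappears in a knockout, or strengthens in an overexpressor, is very likely yours. Without those lines, try recombinant protein, a second antibody, or root extract to test for Rubisco.

If the band passes the genetic check or matches the established size, carry on with the same protocol and report its apparent mass.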